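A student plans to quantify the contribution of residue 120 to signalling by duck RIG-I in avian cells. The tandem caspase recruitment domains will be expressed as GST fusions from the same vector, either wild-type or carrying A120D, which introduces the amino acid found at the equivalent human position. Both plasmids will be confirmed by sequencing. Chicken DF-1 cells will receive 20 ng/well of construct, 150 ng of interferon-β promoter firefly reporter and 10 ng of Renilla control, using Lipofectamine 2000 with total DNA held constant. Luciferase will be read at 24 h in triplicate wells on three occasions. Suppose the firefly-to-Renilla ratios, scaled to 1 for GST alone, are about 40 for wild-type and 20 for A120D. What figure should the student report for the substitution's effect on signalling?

Let's put up the three numbers: 1 for GST, 40 for wild-type and 20 for A120D. The direct ratio is 0.50. If we subtract the baseline first, we get 19 divided by 39, or about 0.49, so the choice of calculation hardly matters.

Could the mutant simply have failed to make protein? It induces the reporter twentyfold over GST, so we know functional protein is present. A partial shortfall is harder to exclude, because Renilla tracks transfection and does not measure the fusion's stability. With a proportional response, we would need about half as much mutant protein to explain the whole difference. That is possible, but we have the same vector, the same GST partner and a single change to a residue that the human fold accommodates, so we have no particular reason to expect it. An anti-GST blot would be needed before claiming lower activity per molecule.

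We might also ask whether the reporter is saturated, making wild-type look weaker than it is. A 20 ng dose is modest, and nothing in these readings points to a ceiling, so we can simply quote the dose with the result.

The student should report that A120D reduces interferon-β promoter activation by about 50%, from 40-fold to 20-fold over GST, at 20 ng of plasmid and 24 h in DF-1 cells, with uncertainty calculated across the three experiments. The substitution weakens signalling in this assay but leaves substantial activity.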